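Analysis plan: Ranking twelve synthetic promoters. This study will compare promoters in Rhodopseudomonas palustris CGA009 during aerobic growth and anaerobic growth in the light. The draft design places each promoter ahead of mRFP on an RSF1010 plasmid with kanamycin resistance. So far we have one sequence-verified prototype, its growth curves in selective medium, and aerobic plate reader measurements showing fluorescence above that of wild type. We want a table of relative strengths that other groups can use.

The backbone will be settled before any promoter is ranked, with gentamicin at 300 µg/mL as the default. Growth and fluorescence do not qualify the prototype, since RSF1010 with mRFP can fall below one copy per chromosome under kanamycin while reaching tens of copies under gentamicin. A ranking could then reflect how many cells carry each plasmid.

1. We will expose wild type to each drug under assay conditions and record the time to arrest. We will then plate without antibiotic and watch for survivors for ten days. Rapid arrest without recovery is preferred.
2. We will reverse the marker cassette or insert an rrnC terminator between it and the reporter, because read-through can inflate signal severalfold.
3. We will pilot the exact origin, marker and cargo intended for the series. Good behavior on pBBR1 will not count as evidence for RSF1010.
4. We will extract total DNA at mid-exponential phase and run qPCR for the marker and dxs, accepting standard curves with 90–110% efficiency. Copy number will equal marker copies divided by dxs copies. This is the deciding measurement, and a ratio below one will disqualify the backbone.
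5. We will count dark cells by flow cytometry in independent transformants and revived stocks, since averages conceal them. Even a well-maintained plasmid can leave roughly a fifth of cells dark.
6. We will repeat the validation phototrophically, where copy number may shift and vary widely. Expression there will be measured by RT-qPCR, because mRFP needs oxygen to mature.

Poor maintenance will prompt a marker change before any dose increase, which costs growth without known benefit. Our fallback is integration into the native plasmid, with segregation checked in each growth mode.

The evidence for this default comes from few replicates in one strain, and its phototrophic maintenance advantage is inferred. We will therefore report measured copy numbers beside the rankings for each mode. Kanamycin will be acceptable if it passes the same checks.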